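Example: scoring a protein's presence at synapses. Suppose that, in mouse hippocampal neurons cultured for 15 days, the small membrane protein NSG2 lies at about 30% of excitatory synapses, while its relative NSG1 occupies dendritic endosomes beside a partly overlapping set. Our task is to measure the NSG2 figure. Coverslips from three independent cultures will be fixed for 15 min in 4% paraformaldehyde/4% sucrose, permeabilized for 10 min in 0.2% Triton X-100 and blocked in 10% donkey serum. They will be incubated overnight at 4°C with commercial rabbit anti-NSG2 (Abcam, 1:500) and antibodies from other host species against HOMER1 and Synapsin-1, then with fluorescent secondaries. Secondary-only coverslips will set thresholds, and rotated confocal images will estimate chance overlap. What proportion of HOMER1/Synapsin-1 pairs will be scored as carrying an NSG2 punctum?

Let's imagine that we get a wrong figure despite clean controls, and work backwards. Secondary-only coverslips say nothing about what the primary binds, and rotation only estimates accidental overlap. If the antibody also recognised NSG1, its endosomes would pass both checks and add synapses to our count.

How much would that take? To move 30% to 40%, we would need one in seven NSG2-negative synapses to have NSG1 close enough and bright enough to score. That requires substantial cross-reaction, since synapses carrying both proteins add nothing. The two proteins share only roughly half their sequence, leaving plenty of distinct epitopes, and nothing here suggests that this antibody confuses them. We can regard a large contribution as possible but unlikely. Staining cells that express each protein separately would check it cheaply.

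Could we instead lose NSG2 during preparation? A small membrane protein can be extracted by detergent, but it is crosslinked first, and ten minutes in 0.2% Triton is ordinary treatment for endosomal proteins. We might lose some dim puncta, but wholesale loss is improbable.

Finally, dendrites are narrow and crowded, so some unrelated puncta will overlap. Rotation can underestimate this by moving signal off the dendrite, so we should rotate small regions within a dendritic mask. With discrete puncta, the remaining error is probably a few percentage points.

We should expect about 30% of HOMER1/Synapsin-1 pairs to be scored as carrying NSG2, with the raw figure somewhat higher before allowing for chance overlap.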